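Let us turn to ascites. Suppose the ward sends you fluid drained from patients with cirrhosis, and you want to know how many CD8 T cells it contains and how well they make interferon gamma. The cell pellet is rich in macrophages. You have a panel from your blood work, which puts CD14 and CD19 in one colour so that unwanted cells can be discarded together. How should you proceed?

Give CD14 a separate colour. Find your live, single CD8 T cells using scatter, CD3 and CD8, and only then look at CD14. In ascites, perhaps a quarter will be positive, apparently having taken the protein from myeloid cells. These tend to be especially good cytokine producers, so the blood panel would lower both your count and your response, by a different amount in each patient. Report the total and both subsets. Now, laboratories do not all find the same frequencies, so measure this fraction in your own fresh fluid.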